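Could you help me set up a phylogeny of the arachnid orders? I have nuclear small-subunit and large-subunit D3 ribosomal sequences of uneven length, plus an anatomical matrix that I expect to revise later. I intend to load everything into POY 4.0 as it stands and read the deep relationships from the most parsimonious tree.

Align the sequences by secondary structure before loading them. Otherwise, revising your anatomical matrix can rearrange the implied alignment and remove a grouping of orders that the structurally aligned sequences strongly favor. Enter confident regions as prealigned, using equal costs and treating gaps as a fifth state. Leave only ambiguous regions unaligned, one fragment apiece, and weight anatomy at one. This workflow as a whole searches faster and, at equal costs, holds up better to matrix changes, which is no proof of accuracy. Make the constrained combined tree your main result.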